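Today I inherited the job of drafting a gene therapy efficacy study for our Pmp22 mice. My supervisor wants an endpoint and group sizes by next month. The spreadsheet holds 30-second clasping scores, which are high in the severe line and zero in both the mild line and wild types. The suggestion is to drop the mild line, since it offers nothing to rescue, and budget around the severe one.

Every one of those zeros was recorded by the thirtieth second. Mice with slight neuropathy can keep a wide stance in the air for a minute or two and only then begin to close, while most wild types last six minutes. I could be discarding a usable model because we stopped watching.

Before budgeting, I need an approved pilot with the mild line and its wild-type littermates. I'll video one six-minute tail suspension each, with no rests, from a fixed support, ending early for distress. With genotypes hidden, I'll measure the angle from tail base to both heels every ten seconds, skip twisting or climbing frames, and average over 1–2 and 4–5 minutes.

If the late angle is narrower in mutants, it becomes my candidate endpoint. Group sizes will follow from the between-mouse variance in our wild types and the smallest rescue worth detecting. The timing has support from only one model, so I'll look at minute-by-minute curves before committing. I also want rotarod and conduction data before keeping or dropping the line.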